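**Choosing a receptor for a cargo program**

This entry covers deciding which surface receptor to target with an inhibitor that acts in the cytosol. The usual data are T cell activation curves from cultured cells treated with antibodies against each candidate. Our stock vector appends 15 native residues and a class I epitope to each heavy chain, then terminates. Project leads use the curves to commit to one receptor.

1. Set aside the stock vector's curves. Its terminal epitope can load MHC-I externally, making a useless receptor look productive.
2. Add 13–16 native downstream residues, because this blocks surface loading and makes signal require the proteasome. Avoid tails below seven, which may prevent presentation altogether.
3. Screen several lengths, since this range comes from one epitope. Keep the strongest that is positive after 18 hours at 37 °C and negative after 3 hours at 4 °C, when uptake stops.
4. Choose the receptor from new curves with that insert, because these should reflect cytosolic access.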